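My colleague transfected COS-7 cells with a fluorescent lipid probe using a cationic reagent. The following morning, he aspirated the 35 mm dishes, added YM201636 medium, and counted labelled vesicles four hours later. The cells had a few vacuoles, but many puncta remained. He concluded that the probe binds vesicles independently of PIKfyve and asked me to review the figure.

Puncta persist either because binding does not need PIKfyve or because inhibition is incomplete. His single aspiration left transfection reagent behind, which can precipitate YM201636, and even a fraction of the dose can produce vacuoles. He should repeat the experiment, washing every dish at least three times with 2 mL of warm complete medium before adding drug in fresh medium. The extent of such losses is unmeasured, so he should also look for crystals against a transfected vehicle dish and confirm that mock-transfected cells vacuolate like untransfected ones before interpreting the probe.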